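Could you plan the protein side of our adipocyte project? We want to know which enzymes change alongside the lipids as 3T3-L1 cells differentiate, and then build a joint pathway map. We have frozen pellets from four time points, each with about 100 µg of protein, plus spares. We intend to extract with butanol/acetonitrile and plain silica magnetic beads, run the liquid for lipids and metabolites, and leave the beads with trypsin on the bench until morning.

Your map depends on which enzymes you detect, so change the digestion first. For protein aggregated on these beads, expect roughly 25–30% more identifications from heat-stable rapid trypsin at 60 °C than from standard trypsin overnight at room temperature.

1. Add 420 µL of cold n-butanol:acetonitrile (3:1) to each pellet, followed by 80 µL of aqueous beads at 10:1 beads:protein. Prefer 400 nm beads to 700 nm, since they tend to give more metabolite features.
2. Sonicate cold for five minutes and rest on ice for five. Separate on a magnet and save the liquid for lipids and metabolites.
3. Take up the beads in 100 µL of rapid digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
4. Add rapid trypsin at 1:10 enzyme:protein and shake for 40 minutes at 60 °C and 1,000 rpm. If cost matters, 1:25 for 60 minutes is nearly as good. There is no need to extend to 90 minutes. Ordinary trypsin may not withstand this temperature.
5. Transfer the supernatant, acidify with 50 µL of 2.5% trifluoroacetic acid, and desalt for LC-MS.
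6. Do this on the spares first, alongside your bench digest, with about four replicates each at equal protein input. Support for the protocol is limited and may not extend to adipocytes.
7. Pick the winner on protein and peptide counts, sequence coverage and quantitative reproducibility. The overnight digest may have fewer missed cleavages while finding fewer proteins, because that score cannot see material that stays on the beads.
8. Process every time point with the chosen protocol, test for abundance changes, and map the changing enzymes and lipids onto pathways. Use the quantified proteins as your enrichment background, and treat undetected enzymes as unknown.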